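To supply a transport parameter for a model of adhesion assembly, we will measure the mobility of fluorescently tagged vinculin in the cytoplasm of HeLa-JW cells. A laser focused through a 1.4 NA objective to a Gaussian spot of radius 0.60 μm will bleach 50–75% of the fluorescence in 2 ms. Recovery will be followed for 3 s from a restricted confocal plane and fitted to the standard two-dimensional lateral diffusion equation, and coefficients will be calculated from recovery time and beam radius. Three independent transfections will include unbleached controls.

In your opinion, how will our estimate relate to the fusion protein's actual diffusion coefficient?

The first question is whether a two-dimensional equation can describe a protein moving in three dimensions. Axial movement contributes to recovery only where bleaching leaves an axial concentration gradient. A beam of radius 0.60 μm stays fairly narrow for roughly 3 μm on either side of focus, so it bleaches something close to a column through the cytoplasm of a spread cell. The confocal plane samples that column, which refills mainly from the sides. Because recovery time scales with distance squared, axial transport would matter greatly only if the bleached region were about as short as it is wide. Here it should cause at most a small overestimate.

Diffusion during the pulse could instead widen the bleached spot and lower the estimate. For a rough coefficient of 3–10 μm²/s, the characteristic time, w²/4D, is about 9–30 ms. A 2 ms pulse is short by comparison, giving a bias of roughly 10% or less. A twofold error would require movement far faster than is plausible for a fusion of about 145 kDa in cytoplasm. The 3 s record comfortably covers the recovery.

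The estimate should therefore lie close to the fusion protein's actual cytoplasmic diffusion coefficient, probably within a few tens of percent, with the two small biases acting in opposite directions. With spots placed away from adhesions, early recovery sampled at millisecond intervals and bleach depth included in the standard fit, it is a suitable transport parameter for the model.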